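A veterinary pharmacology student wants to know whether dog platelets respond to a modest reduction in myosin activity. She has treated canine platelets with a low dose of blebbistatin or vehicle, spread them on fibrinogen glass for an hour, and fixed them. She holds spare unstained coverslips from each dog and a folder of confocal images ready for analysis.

**Question 1. Most people would first compare spread area and adhesion length. Would a match rule out an effect?**

No. In human platelets, little myosin activity seems necessary for normal shape, and force can halve with scarcely any change in either measure. Even super-resolved length reveals little.

**Question 2. What should she measure on the spare coverslips?**

She should measure internal packing. With STORM, she groups vinculin localisations inside adhesions by DBSCAN, then calculates cluster area and localisations divided by that area. With STED, she divides background-subtracted integrated phalloidin intensity across each bundle by its width, and finds the median myosin IIA cluster intensity per cell. Loosening would produce enlarged, sparse vinculin clusters, less actin signal per width and fainter myosin clusters.

**Question 3. What would make the result credible in dogs?**

She must stain and image each dog's conditions together, hold analysis settings constant, and compare paired summaries per animal. The pattern has limited support and needs validating in this species, so she should check her antibodies, run a pilot and measure force independently on microposts.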